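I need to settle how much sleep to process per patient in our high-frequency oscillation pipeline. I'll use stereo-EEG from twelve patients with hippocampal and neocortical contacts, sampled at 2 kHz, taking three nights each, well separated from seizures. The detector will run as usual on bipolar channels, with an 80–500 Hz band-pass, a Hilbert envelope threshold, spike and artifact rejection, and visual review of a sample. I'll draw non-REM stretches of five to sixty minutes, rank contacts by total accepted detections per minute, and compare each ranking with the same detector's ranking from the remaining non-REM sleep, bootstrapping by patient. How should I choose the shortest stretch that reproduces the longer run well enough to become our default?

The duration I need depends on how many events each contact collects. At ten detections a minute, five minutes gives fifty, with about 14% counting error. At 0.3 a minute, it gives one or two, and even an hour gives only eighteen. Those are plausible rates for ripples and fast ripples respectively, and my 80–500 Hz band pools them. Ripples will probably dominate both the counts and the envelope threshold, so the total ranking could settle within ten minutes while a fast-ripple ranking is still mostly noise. Does the output I need to reproduce depend on telling those events apart? It does not, because I am ranking contacts by total accepted detections, with the same detector applied to the short stretch and the remaining sleep. Whatever mixture it accepts belongs to both rankings. If sparse counts or changes through the night unsettle that total, the planned comparison will show it as poor agreement.

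I'll run the analysis as designed, drawing contiguous stretches of five to sixty minutes across all three nights and calculating each one's Spearman correlation with the remainder. Routine use will rest on a single stretch, so I'll summarize each patient by their tenth-percentile correlation. The default will be the shortest duration at which the mean of those values has a lower 95% bound of at least 0.8, bootstrapping by patient. That tolerance is a judgment, which I'm fixing beforehand. If sixty minutes falls short, we will keep processing the longer run.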